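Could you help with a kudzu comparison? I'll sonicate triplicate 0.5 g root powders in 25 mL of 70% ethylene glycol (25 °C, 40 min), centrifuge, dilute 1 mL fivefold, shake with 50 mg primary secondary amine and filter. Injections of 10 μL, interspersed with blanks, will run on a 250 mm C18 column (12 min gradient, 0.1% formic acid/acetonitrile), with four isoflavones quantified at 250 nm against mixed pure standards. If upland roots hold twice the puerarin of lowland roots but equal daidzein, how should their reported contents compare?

I want to see whether anything could flatten a twofold difference. Taking puerarin as roughly 1 to 4% of the root, I get 5 to 20 mg in 25 mL, or 0.2 to 0.8 mg/mL, comfortably soluble in aqueous glycol. Viscosity may slow extraction, but similarly ground powders should release similar fractions.

After dilution, each injection carries about 0.4 to 1.6 μg. In a peak of roughly 0.15 to 0.2 mL, that gives around 0.2 to 0.8 absorbance units, within the usual linear range and well below column capacity.

The amine sorbent gives me more pause, because it can bind phenolic isoflavones and the pure standards bypass it. However, 50 mg carries tens of micromoles of amine, against roughly 0.5 to 2 μmol of puerarin and probably a few micromoles of root acids. It shouldn't saturate between samples, so even an appreciable loss should be a similar fraction in both and largely cancel.

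I'd expect upland roots to report about twice the puerarin and about the same daidzein as lowland roots. Absolute contents could read low, so I'd compare an extract with and without the sorbent before quoting them in mg/g.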